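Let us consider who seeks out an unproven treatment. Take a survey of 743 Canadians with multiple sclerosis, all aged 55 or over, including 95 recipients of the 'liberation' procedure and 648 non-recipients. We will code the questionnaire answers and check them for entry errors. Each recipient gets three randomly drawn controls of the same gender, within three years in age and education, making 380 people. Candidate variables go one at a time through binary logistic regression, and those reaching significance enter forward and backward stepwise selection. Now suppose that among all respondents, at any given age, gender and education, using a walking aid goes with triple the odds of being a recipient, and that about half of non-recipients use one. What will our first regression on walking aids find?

Tripling odds of one to one implies that about 75% of recipients use a walking aid. The expected table therefore holds roughly 71 users and 24 non-users among recipients, against about 143 and 142 among controls.

Drawing only 285 controls could produce an unrepresentative set. However, selection within matching groups is blind to walking aid use, so it adds noise without favouring either answer. The standard error on control prevalence is roughly three percentage points, whereas losing significance would take a shift of about fourteen. Coding and entry checks should leave a simple yes-or-no item essentially intact.

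Matching also does something besides balancing the groups: it makes controls resemble recipients in anything linked to age, gender or education. Ordinary logistic regression that ignores the matching therefore tends to pull the odds ratio towards one. Substantial attenuation would require those variables to predict aid use very strongly, which is unlikely in a group already restricted to older people with multiple sclerosis. Conditional regression would remove this small bias.

The first regression should find a clear positive association, with an odds ratio near three or slightly below, a rough 95% interval of 1.8 to 5, and p probably below 0.001. Walking aid use will pass into stepwise selection.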